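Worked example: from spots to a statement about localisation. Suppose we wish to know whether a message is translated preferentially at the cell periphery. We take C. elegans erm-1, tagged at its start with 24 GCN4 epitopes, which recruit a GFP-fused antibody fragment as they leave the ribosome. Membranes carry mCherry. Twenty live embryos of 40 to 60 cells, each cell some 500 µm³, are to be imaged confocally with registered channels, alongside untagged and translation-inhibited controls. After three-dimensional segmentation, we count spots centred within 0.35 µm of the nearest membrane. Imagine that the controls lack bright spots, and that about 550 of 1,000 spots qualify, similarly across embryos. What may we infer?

The first consideration is how many spots would qualify by chance. A 500 µm³ cell is roughly a sphere of radius 4.9 µm or a cube of side 7.9 µm, so a 0.35 µm shell holds about 20 to 24% of its volume. Excluding the nucleus raises this to roughly 25 to 30%. Reaching 55% would require about twice the membrane area, which is implausible for compact blastomeres. Axial blur will misplace some spots, but should not systematically double the count.

Finished protein also deserves attention, because it keeps its tag and ERM-1 binds membranes. However, each molecule carries at most 24 GFPs, whereas a polysome carries several times that. Translating roughly 1,200 codons takes a few minutes, so nascent chains can clear quickly after release or run-off, while finished protein persists much longer. The loss of bright spots on inhibition therefore argues against protein clusters.

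Accumulating protein could also exhaust the antibody fragment. Yet the fragment diffuses across such a cell in seconds, much faster than a chain is made, so depletion would dim spots throughout the cell and would scarcely favour the periphery.

It may be inferred that translation sites of tagged erm-1 are enriched near membranes about twofold, with 55% observed against roughly 25 to 30% expected. Random points placed in the segmented cytoplasm would refine that baseline. This establishes where translation occurs, although it does not show that each peripheral message is translated more efficiently, or that translation began there.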